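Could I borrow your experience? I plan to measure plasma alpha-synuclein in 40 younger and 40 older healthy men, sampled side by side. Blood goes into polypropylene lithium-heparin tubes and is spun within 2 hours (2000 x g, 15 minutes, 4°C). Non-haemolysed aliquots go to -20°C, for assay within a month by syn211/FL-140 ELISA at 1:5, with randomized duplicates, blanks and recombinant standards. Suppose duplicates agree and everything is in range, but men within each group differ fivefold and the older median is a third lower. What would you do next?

This sandwich measures total alpha-synuclein, and blood cells hold far more of it than plasma does, so slight leakage adds scatter even without visible haemolysis. Could that create your age gap? It would have to differ systematically by age, and these are healthy men sampled side by side and processed identically, so I'd expect mainly noise. A fivefold range is unsurprising and implies a standard deviation of roughly 0.4 in natural logs. With 40 per group, a drop of a third is then roughly four standard errors. I'd plot every man's value, compare log concentrations, and report lower plasma alpha-synuclein in the older group, giving the geometric mean ratio and its confidence interval.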